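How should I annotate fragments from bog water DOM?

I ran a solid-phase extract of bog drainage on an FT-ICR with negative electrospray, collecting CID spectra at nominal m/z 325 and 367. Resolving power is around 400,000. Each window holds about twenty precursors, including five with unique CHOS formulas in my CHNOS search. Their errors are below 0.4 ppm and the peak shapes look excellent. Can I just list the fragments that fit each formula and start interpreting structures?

Test the formulas first by subtracting every measured product mass, assigned or not, from each precursor mass. Compare the differences, initially within ±0.2 mDa, with known losses including phosphorus and halogen ones, such as HCl (35.9767 Da). Your peaks span nearly 1 mDa, enough to hide P-, Cl- or F-bearing ions without looking distorted, particularly under CHOS assignments. Keeping only fitting fragments erases that evidence. If incompatible losses repeatedly outnumber decoy matches, flag the precursor and redo its assignment with those elements. Matches are only suggestive, so seek isotopologue confirmation.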